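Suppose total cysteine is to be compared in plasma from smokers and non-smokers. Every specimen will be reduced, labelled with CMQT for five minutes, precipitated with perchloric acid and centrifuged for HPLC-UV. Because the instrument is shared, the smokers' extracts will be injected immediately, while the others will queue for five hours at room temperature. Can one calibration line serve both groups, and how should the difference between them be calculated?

The analyte here is total cysteine, whose labelling takes place in the five minutes before the acid is added. That settles the calculation.

Write the blank-corrected peak area as A = k × C × f(t), where C is concentration, k is the final response per unit concentration, and f(t) is the fraction of that response present at time t after acidification. For two extracts,

A₁/A₂ = (C₁/C₂) × f(t₁)/f(t₂).

Unequal waits distort the comparison only if f changes between them. It does change for HPPTCA, the adduct of cysteine and pyridoxal phosphate, whose peak in CMQT-labelled human plasma rises for about five hours after acidification. Measuring that compound requires holding samples and calibrators for that long at room temperature.

The cysteine peak is separate and barely changes over the same period, and the HPPTCA peak does not grow at its expense. For cysteine, then, f(0) ≈ f(5 h) ≈ 1, the time factor cancels, and C = A/k in both groups.

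Use a single calibration line and subtract one group mean from the other, with no correction for queuing.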